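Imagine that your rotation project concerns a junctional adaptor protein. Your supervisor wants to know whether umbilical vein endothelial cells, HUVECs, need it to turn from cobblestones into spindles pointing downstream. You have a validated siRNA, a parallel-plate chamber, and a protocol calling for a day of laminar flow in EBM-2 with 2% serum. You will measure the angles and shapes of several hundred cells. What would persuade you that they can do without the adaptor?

Most of you will say good knockdown and normal spindles. Now apply that standard to VEGFR2. Silence it in this medium, and the cells align and elongate. Silence it in M199, with the same serum and no growth supplements, and both responses are suppressed. Your verdict would depend on which bottle you opened.

Why? Perhaps downstream signalling differs, or perhaps cells need VEGFR2 to cope with moving into M199. We don't know. Nor do we know that your adaptor behaves this way. Tie-2 knockdown, for instance, impairs both responses in either bottle.

So you find out. Take one donor's cells and set up four groups: control and knockdown in EBM-2, and control and knockdown in M199. Give them all 2% serum and 15 dyn/cm² for 24 hours. Check the silencing and the monolayers in each medium, then test whether the knockdown effect differs between them.

If the answers match, use either medium and claim only those media and that shear. If they differ, say so, and study your adaptor in the medium that reveals its effect.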